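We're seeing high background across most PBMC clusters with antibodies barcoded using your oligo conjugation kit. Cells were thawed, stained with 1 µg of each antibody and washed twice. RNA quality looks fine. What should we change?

The likeliest cause is too much antibody, compounded by too few washes. Start at about 0.1 µg of each antibody per million cells in 100 µL, and wash four times.

Your existing data can help separate the causes. High antibody counts in empty droplets point to unbound antibody or free oligo, whereas clean empty droplets suggest that the conjugates are sticking to cells. I'd work through the following in order.

1. Titrate each conjugate from 0.5 down to about 0.03 µg, since many work well below 1 µg. Wash in 3 mL of PBS with 1% BSA at 400 g for five minutes, removing the supernatant thoroughly and changing tubes for the last wash.
2. Check for free oligo, which can be captured and counted just like the conjugate. Run a gel with a nucleic acid stain, alongside oligo alone. If you see a free band, repurify by size exclusion or five or more washes on a 100 kDa filter, then remeasure the protein.
3. Block nonspecific binding. Use human Fc block for ten minutes before staining for 30 minutes at 4 °C, especially if monocytes are worst. Sheared salmon sperm DNA at about 0.1 mg/mL can reduce sticking through the oligo.
4. Remove dead cells if viability is below about 85%. They soak up conjugates, and good RNA from the cells that passed filtering doesn't exclude them.
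5. Spin the antibody pool at 14,000 g for ten minutes and use the supernatant, particularly if occasional cells are very high for many barcodes, which suggests aggregates.

Before paying for more sequencing, test the titration by flow using a fluorescent oligo complementary to your capture sequence, and choose the lowest dose that separates known positive and negative cells. If particular antibodies remain sticky, reconjugate them, aiming for one or two oligos each. Your current run may also be usable after dsb normalisation, so keep the unfiltered count matrix.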